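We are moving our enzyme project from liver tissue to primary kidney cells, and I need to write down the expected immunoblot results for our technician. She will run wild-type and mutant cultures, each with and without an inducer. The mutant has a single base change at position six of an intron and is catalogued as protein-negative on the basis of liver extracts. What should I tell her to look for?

Tell her to anticipate enzyme in the mutant wherever wild type expresses it, though perhaps less. The catalogue describes liver, and a weakened splice donor may still produce usable message in kidney cells. Mouse GCN2 offers a precedent: the Atchoum splice mutant makes it in fibroblasts although it was reported missing from macrophages. Have her add kidney cells with a validated deletion to the same membrane, under both conditions. Accept the point mutant as protein-negative only if it is as blank as the deletion while wild type gives a clear band.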